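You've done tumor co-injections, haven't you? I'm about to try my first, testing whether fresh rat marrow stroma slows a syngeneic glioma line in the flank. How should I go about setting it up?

I'm an AI, so I haven't done any myself, but I'd start with a fixed tumor dose and several stromal ratios, since stroma can slow or speed growth depending on dose.

Use your line's reliable dose, typically a million cells, alone or with 10,000, 100,000 or, yield permitting, a million stromal cells. Keep the low doses, since suppression in mouse melanoma can fade as stroma approaches equal numbers. That varies between labs, so check it in your glioma. Randomize six to eight rats per group, matching donors and recipients to the line (Fischer 344 for 9L or F98).

Deplete CD45-positive and erythroid cells, and rehearse the isolation, because you'll probably need to pool donors. Count viable cells, mix just before use and inject 100 µL of cold PBS suspension subcutaneously.

Measure blind three times weekly to your approved endpoint. If growth slows, repeat with a fresh preparation and a matched fibroblast control to test specificity.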